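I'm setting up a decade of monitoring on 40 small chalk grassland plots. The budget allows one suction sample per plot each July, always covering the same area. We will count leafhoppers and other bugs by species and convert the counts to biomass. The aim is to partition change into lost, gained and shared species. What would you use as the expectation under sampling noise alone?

Start by asking what information goes into that expectation. A yardstick for chance misleads if it has the very change you want to measure built into it. One constructed across the study period already contains the trend.

That rules out the tempting choice of merging two Julys and shuffling individuals with each year's total held fixed. If all your bugs decline by 30%, the shuffled biomass also falls by 30% on average, and you would report no excess loss. Real turnover would be mixed in as well.

No time passes within a single sample, so find your noise there. For a catch of N, draw a Poisson number with mean N/2 and assign that many random individuals to A, leaving the rest as B. Redraw if either gets none. Partition A against B and B against A, and use the results as lag zero. Between years, compare the same halves, because halves miss more species than whole samples do. Regress each component on lag, with random effects for plot and both years. Fit this to 1,000 random subsets that each use a plot-year only once, and report the median with the 2.5th and 97.5th percentiles, in biomass per half-sample.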